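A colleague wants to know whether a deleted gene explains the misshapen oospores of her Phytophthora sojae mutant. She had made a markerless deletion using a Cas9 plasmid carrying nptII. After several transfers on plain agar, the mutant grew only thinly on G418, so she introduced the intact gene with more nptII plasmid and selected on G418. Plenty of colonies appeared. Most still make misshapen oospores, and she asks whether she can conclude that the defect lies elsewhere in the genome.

She cannot conclude that yet, because many of those colonies may be the unchanged mutant. Thin growth on G418 suggests that the old nptII is only partly silenced, and such a recipient produces survivors without taking up any DNA.

She can still use G418, since fresh nptII confers resistance in a fully silent recipient. She should passage several verified mutants without drug and test them on 50 μg/ml G418 beside wild type and a resistant line. A usable line shows no growth and no nptII transcript by RT-PCR, with actin and the resistant line as controls. It may remain positive by genomic PCR. Evidence for this approach is limited, so she must also confirm that its protoplasts, given no plasmid, regenerate well without drug and yield nothing on G418.

She should then repeat the transformation at that concentration, with synonymous changes protecting the guide sites from lingering Cas9. Oospores are worth scoring once single-zoospore lines have the correct genotype and express the gene comparably to wild type at the appropriate stage.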